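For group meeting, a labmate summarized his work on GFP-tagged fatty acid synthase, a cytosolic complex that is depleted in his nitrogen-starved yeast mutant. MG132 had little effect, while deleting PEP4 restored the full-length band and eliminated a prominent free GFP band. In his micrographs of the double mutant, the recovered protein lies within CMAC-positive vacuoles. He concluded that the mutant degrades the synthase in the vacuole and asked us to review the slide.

His conclusion is sound, and the location of the recovered protein is the main reason. A soluble enzyme that responds to nutrients is the sort of protein for which PEP4 rescue can mislead. Such a protein can reappear in the cytoplasm, conceivably because a vacuole that cannot recycle amino acids changes the signals governing its stability. Rescue then leaves the site of destruction unknown.

Here, however, the synthase piles up inside the vacuole when digestion is blocked, just as a direct substrate should. When Pep4 is present, the fusion is cut down to its protease-resistant GFP tag. He therefore has rescue, vacuolar accumulation and Pep4-dependent cleavage, which together support the claim. He does not need to investigate an indirect signaling effect before making it.

He should keep the conclusion and finish the slide as usual, showing the merged micrographs and plotting free GFP as a share of the free and full-length signals combined for each independent culture. He can then move on to asking which delivery machinery is required.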